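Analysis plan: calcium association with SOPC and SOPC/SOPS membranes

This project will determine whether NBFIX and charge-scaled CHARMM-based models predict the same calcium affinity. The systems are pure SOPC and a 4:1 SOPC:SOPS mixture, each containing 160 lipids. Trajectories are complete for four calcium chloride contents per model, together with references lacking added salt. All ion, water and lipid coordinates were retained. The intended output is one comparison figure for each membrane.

The primary outcome will be directly coordinated calcium per lipid. Depth profiles will be secondary, because NBFIX can sharply reduce coordination to phosphatidylcholine while leaving hydrated ions at similar depths.

An ion will qualify when its minimum periodic distance to a phosphate or ester carbonyl oxygen is under 0.325 nm. In the mixture, serine carboxylate oxygens will also qualify, since omitting them would miss an important binding site. We will verify the cutoff against each model's first radial distribution minimum and vary it slightly to test sensitivity.

Unique qualifying ions will be averaged over frames and divided by 160. Each figure will plot this quantity against bulk concentration, defined as 55.5 M times the calcium-to-water ratio in the most remote solvent slab. Runs lacking repeated association and dissociation will be flagged as unconverged.

For pure SOPC, we expect lower binding with NBFIX and will cross-check using changes in headgroup α and β order parameters. For the mixture, evidence supports no fixed ranking, so we will compare counts and contact lifetimes at matched bulk concentration without presuming a direction.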